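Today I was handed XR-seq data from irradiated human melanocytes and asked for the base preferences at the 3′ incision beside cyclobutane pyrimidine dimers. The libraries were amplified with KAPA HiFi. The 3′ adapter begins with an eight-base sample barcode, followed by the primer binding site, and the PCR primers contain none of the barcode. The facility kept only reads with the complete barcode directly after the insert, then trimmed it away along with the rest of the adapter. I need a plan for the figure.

A trimmed read ends at the incision only if what was trimmed was really ligated adapter. That can fail when a fragment misses 3′ ligation and KAPA HiFi amplifies it anyway, from a primer sitting on insert bases that resemble the adapter's start. Those bases get trimmed, the end shifts toward the lesion, and the genomic flank acquires a false motif. In such libraries I would check the flanks by read length and, given enrichment, discard reads followed by the adapter's first three bases.

Here, though, every retained read carried a complete barcode between its insert and the primer site. No primer supplies that barcode, so it came from ligation. A misprimed, unligated fragment would lack it and would not have reached my files. I can read these ends as cuts, and removing reads by their flanks would only cost me genuine incisions.

I will do the ordinary analysis.

1. I will align with mismatches allowed, so that reads with deaminated cytosines at the dimer survive.
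2. For each length, I will multiply the read count by the peak positional dipyrimidine frequency and set boundaries where this score falls sharply. I expect about 22–30 nucleotides.
3. I will place each incision immediately after the read's 3′ base, remembering that this base has the lowest coordinate in a minus-strand alignment.
4. I will extract reference bases on both sides of the cut, oriented to the read's strand.
5. I will compare base frequencies at each position with those at background sites similarly placed relative to dipyrimidines, so that the lesion's own composition is not mistaken for a cutting preference. Neither set needs an adapter-based exclusion.
6. I will plot mismatch position by length for reads whose only change is cytosine to thymine. These mark dimers, which should mostly sit 4–10 nucleotides from the 3′ end.

The figure will use all the aligned reads in the chosen length range.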